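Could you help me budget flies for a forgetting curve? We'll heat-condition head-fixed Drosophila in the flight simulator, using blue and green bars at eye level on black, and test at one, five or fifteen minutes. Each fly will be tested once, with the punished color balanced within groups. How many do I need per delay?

Extinction from repeated testing would be the usual concern, but each of your flies gets only one test. I'm more interested in the fact that every group learns at the same retinal elevation. Where a cue lands can limit memory without limiting discrimination, for reasons still unknown, and replication can't recover an effect that the layout has removed.

With colors at eye level on black, your curve may start near zero. Since the flies will still avoid heat in training, you could conclude that they forget within a minute.

Before choosing a sample size, move the bar centers to 20° above the eye's equator, with edges at 0.176 and 0.577 times the cylinder radius above the eye. Level each head under a scaled eyepiece, holding the clamp as it sits in the rig. Pilot −20° to +30° in 10° steps with separate flies, choose by immediate heat-off preference, and confirm that position in fresh flies. Then use the fresh group's mean and spread to calculate the number needed for the smallest decline you care about.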